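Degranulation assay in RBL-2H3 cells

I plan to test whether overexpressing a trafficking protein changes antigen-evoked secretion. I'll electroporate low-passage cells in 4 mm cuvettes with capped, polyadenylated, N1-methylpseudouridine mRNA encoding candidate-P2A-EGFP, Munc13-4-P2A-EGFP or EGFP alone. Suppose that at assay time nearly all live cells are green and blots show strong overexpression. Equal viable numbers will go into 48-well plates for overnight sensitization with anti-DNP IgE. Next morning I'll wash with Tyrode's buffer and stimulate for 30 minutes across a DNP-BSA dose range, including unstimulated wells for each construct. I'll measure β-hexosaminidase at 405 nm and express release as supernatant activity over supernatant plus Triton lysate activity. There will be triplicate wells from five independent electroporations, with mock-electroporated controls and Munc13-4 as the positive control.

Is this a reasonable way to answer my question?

Absorbance at 405 nm reports the nitrophenolate produced by β-hexosaminidase, regardless of how the enzyme reached the supernatant. Cells damaged by electroporation could therefore mimic secretion. Here, however, they recover overnight and are washed, which removes previously leaked enzyme along with serum enzyme and phenol red. Continuing leakage would appear in each construct's unstimulated wells, without any dependence on antigen. Cellular EGFP should contribute negligible absorbance.

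Overexpression might also change cell number or the amount of enzyme stored per cell. Dividing by supernatant plus lysate activity largely corrects for both, and the totals would reveal a marked change in storage. An effect could be hidden at maximal stimulation, but the dose range allows changes in sensitivity and peak release to be seen.

Because the assay averages over the well, untransfected cells could dilute a real effect, and transient expression could fade overnight. Nearly uniform fluorescence and strong overexpression at assay time answer both concerns. Modified, capped mRNA limits innate immune activation, and comparing EGFP with mock cells would expose a general effect of RNA loading. An inactive candidate should therefore track the EGFP curve, while Munc13-4 tests whether secretion can be shifted in these cells.

P2A leaves a short peptide on the candidate's C terminus. That would matter for a protein requiring a native end, such as one with a terminal PDZ-binding motif, but nothing stated indicates such a requirement. Substantial failure to separate from EGFP would show on the existing blots. The candidate might also act through IgE receptor delivery rather than granule fusion, but either route would be a real change in antigen-evoked secretion, which is the question posed.

The risk of a misleading result appears low, and it is reasonable to go ahead as planned with fairly high confidence. A consistent shift from the EGFP curve, beyond any difference in unstimulated release, would support the conclusion that overexpressing the candidate changes antigen-evoked degranulation in RBL-2H3 cells.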